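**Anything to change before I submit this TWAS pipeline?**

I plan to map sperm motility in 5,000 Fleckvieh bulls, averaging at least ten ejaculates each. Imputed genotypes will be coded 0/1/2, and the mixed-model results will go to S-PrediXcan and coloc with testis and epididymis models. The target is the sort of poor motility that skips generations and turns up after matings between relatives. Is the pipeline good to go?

**Best answer**

Look at how the inheritance you describe compares with the shape you're fitting. A trait that hides for generations suggests that one copy is silent, whereas your regression assumes equal increments. When an effect is confined to one small group, spreading it along a trend makes it harder to tell from noise.

Your small group is the homozygous bulls. For a fully recessive allele at frequency q, the additive test retains roughly 2q/(1+q) of the chi-square signal, which is under a fifth at q = 0.1. Both downstream programs inherit that weakness, so you might dismiss a gene that really does impair motility.

You can feed them recessive statistics while leaving the dosage-trained models as they are. Summary S-PrediXcan takes a weighted sum of GWAS z-scores, and those scores can come from a homozygote test.

Refit with 1/0/0 and 0/0/1 wherever the tested homozygotes exceed about 0.5%, or 25 of your bulls. Take the lower P value at each variant, and negate the 1/0/0 effects so that everything refers to the alternate allele. Picking a winner inflates significance, so examine the background and insist on PP.H4 above 0.8. Keep additive results for loci they fit better, and wherever the recessive scan is stronger, run both programs on its full, unthresholded output.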